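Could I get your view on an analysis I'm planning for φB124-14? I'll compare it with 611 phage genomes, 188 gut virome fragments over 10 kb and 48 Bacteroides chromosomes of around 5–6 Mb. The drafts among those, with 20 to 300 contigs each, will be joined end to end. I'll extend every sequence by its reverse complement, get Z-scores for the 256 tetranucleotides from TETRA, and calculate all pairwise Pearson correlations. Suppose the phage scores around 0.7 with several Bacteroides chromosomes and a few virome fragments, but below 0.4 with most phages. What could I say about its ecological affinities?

You could say that φB124-14 has a Bacteroides-like signature, consistent with long association with those gut hosts, and unlike most phages in your panel. The matching virome fragments are candidates for phages with similar hosts, though composition alone doesn't prove host range.

Would joining the contigs distort that? Each junction creates three artificial tetranucleotides per strand, so 300 contigs add about 900 among five million or more, roughly 0.02%. Adding the reverse complement doubles both counts. Spread over 256 words, that is far too little to explain 0.7 against 0.4, so I'd join the drafts as planned and read the contrast as real.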